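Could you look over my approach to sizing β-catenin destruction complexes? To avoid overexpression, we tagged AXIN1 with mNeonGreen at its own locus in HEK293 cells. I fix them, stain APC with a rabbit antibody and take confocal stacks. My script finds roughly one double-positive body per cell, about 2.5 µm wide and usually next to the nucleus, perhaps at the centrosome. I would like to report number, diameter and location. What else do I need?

You first need an E1B-55k channel. HEK293 cells carry this adenoviral protein, and it packs endogenous AXIN1, APC, DVL2 and tankyrase into what is usually a single perinuclear aggregate measuring 1–4 µm. A knock-in does not prevent that. Your script may be sizing the aggregate while missing dispersed complexes.

The location does not settle it, since AXIN1 can sit there in cells without E1B-55k. Reports from HEK293 derivatives are also mixed, with some showing mainly diffuse signal, so test your own clone as follows.

1. Stain E1B-55k alongside APC with a non-rabbit antibody or direct conjugate, and count how many bodies carry it. Use cells lacking E1B-55k to set the threshold.
2. Build a three-dimensional E1B-55k mask and fill its cavities. The protein forms a shell about 220 nm thick, which your confocal may not resolve, and an unfilled mask can miss the core. Choose the margin from your resolution and channel registration error. Check the masks visually, as the rule lacks benchmarking.
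3. Label every overlapping AXIN1/APC object as E1B-associated. Take these out before choosing a threshold for weaker foci.
4. Knock down E1B-55k with two independent siRNAs beside a control, and immunoblot after about 72 hours. Expect most dependent bodies to disappear, and mask any residual rods.
5. Test your centrosome idea by staining γ-tubulin together with E1B-55k and checking persistence after knockdown. Whether centrosomal bodies involve E1B-55k is unresolved.
6. Score at least 100 cells per condition, giving separate values for aggregates, other foci and diffuse fluorescence.
7. Confirm your conclusions in an unrelated, E1B-55k-free line with intact WNT signaling, because image processing cannot undo sequestration.

Base any claim about normal cells on that line. Call the remaining foci candidates, and remember that diffuse staining may contain complexes below your resolution.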